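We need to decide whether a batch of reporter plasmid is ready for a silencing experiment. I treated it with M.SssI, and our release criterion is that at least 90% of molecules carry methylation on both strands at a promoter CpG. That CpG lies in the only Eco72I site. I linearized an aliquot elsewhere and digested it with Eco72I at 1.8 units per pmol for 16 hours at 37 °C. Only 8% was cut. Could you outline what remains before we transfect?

Hold the transfection, because 92% survival does not yet establish that you meet the criterion. Under these conditions, Eco72I cuts all unmethylated DNA and little fully methylated DNA, but very roughly half of the molecules methylated on just one strand. Your intact band could therefore hide enough of those to fail the batch.

1. Build four synthetic duplexes containing the promoter site and its real flanks. Leave one unmethylated, and methylate the others on the top strand, the bottom strand and both strands.

2. Digest them under your current conditions. Confirm that the unmethylated duplex disappears and the fully methylated one survives, adjusting the conditions if necessary.

3. Measure h, the fraction cut, for each singly methylated duplex. This is the measurement your decision depends on. Use a 20% polyacrylamide gel with 8 M urea to see strand cleavage, but take h from a native gel, since your plasmid readout requires double-strand breaks. Use the lower of the two values to be cautious.

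4. Repeat the plasmid digest with matching units per site, buffer and time. The estimate of one half comes from limited work on short duplexes and may not transfer to plasmids. Treat your own oligonucleotide value as approximate too, and use a hemimethylated plasmid control for a close decision.

5. Calculate the limits. Cleavage is approximately C = N + hH, where N is the unmethylated fraction and H the hemimethylated fraction. Incomplete methylation lies between C and C/h. If h is 0.5, your batch is 84–92% fully methylated at this site.

6. Check that MspJI cuts the batch and spares an unmethylated control, such as a PCR copy. This supports methylation without proving that both strands carry it.

7. Release the batch only if C/h is at most 0.10, which means no more than 5% cleavage when h is 0.5. Otherwise, repeat the methylation with fresh S-adenosylmethionine and test again.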